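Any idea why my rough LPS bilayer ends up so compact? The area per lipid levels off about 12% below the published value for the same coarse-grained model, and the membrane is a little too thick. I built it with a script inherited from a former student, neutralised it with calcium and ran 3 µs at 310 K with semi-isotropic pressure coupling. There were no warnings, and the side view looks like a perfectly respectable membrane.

My best bet is that the inherited setup differs from the published one, most likely in its ions or interaction settings. The extra thickness suggests real compaction, but first confirm that you divide the box area by the actual number of LPS molecules per leaflet. Then check these in order.

1. The ions or water may differ. Calcium bridges LPS phosphates and packs them more tightly than sodium does. Match the paper's ion mixture, calcium parameters, added salt and water model.

2. The run settings may be wrong for the model. Standard Martini 2 normally uses 1.1 nm cutoffs and reaction field with epsilon_r of 15, while polarisable water uses 2.5. Using 2.5 with standard water makes electrostatics six times too strong. Older papers used shifted 1.2 nm cutoffs, so copy their settings, and check for 1 bar and a compressibility near 3e-4 per bar in both directions.

3. The topology may be another version. Compare your itp with the authors' file, particularly tail count, core length, charges and bead types.

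4. The script may have packed the lipids too tightly. Calcium-bridged LPS rearranges so slowly that a plateau at 3 µs can still be a trapped state. Look at the tails from above, since hexagonal, gel-like packing is easy to miss from the side. Rebuild about 10% above the target area, with a well-hydrated core.

5. If the other leaflet is phospholipid, too few lipids there will compress the LPS. Set the counts using areas from separate symmetric bilayers.

The quickest test is to run your final structure for 500 ns with the authors' parameters and settings, alongside a looser rebuild using yours. If the first expands, blame your files. If the second settles at the published area, blame the packing. If both end up compact, check ion and leaflet counts, then ask the authors for their equilibrated coordinates and start from those.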